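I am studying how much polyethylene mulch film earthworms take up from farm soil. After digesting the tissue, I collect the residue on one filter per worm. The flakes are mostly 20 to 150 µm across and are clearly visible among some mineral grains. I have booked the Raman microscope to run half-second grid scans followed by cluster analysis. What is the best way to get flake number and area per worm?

Count and outline the flakes in darkfield photographs, then spend your booking on one spectrum of about 20 s per object. At half a second, thin margins and small flakes often give too little signal to join the polyethylene cluster. You could miss half the flakes and an even larger share of their area.

Keep each filter clamped flat and sparsely loaded, and magnify until the smallest flake occupies over 50 pixels. After a light blur, run local thresholds with starting windows of 49 and 9 pixels for large and small objects. Adjust these until they agree with several fields you have traced yourself, looking at both missed and invented objects.

Aim near each centre, staying on solid material if the film has curled. Library matching will separate polyethylene from minerals, and extra spots on a few flakes will show whether one is enough. Total the confirmed flakes and their photographed areas, multiplying by N/n if you measure a random n of N objects.

Not every lab finds the same shortfall, so grid-scan one field and compare it with your confirmed outlines.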